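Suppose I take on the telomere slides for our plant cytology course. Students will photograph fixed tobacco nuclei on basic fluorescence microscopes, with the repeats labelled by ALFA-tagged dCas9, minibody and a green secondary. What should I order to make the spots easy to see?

I shouldn't assume a few tags will saturate the antibody. At fixed Arabidopsis centromeres, signal relative to tracrRNA nearly tracks tag number from three to twelve, while GGGGS linkers give six N-terminal tags no measurable lift. Tobacco telomeres will need their own check. I'll order proteins with three and with six tags per end, linkers retained, and compare equal molar doses at one exposure, using red tracrRNA and a no-guide slide. The class gets six per end if green roughly doubles without red dropping or background rising.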